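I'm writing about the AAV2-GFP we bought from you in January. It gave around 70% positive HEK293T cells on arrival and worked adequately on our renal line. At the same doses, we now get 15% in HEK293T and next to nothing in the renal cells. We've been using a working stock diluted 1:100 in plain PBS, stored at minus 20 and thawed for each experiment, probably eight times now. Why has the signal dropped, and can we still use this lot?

Your working stock has most likely lost activity. Dilute AAV in plain PBS sticks to plastic, and eight thaws from minus 20 °C compound the loss. Any undiluted stock kept at minus 80 °C is probably fine.

Discard the dilution and test the original at your January doses on healthy, low passage HEK293T cells, reading at the same time point. A result near 70% means you can keep using the lot. If it stays low, try fresh, mycoplasma-negative cells, then send us the lot number and results. If you diluted everything, you'll need a new vial.

From now on, store undiluted single-use aliquots at minus 80 °C in low-binding tubes, and dilute on the day in PBS with 0.001% Pluronic F-68. A thawed aliquot keeps for about a week at 4 °C.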